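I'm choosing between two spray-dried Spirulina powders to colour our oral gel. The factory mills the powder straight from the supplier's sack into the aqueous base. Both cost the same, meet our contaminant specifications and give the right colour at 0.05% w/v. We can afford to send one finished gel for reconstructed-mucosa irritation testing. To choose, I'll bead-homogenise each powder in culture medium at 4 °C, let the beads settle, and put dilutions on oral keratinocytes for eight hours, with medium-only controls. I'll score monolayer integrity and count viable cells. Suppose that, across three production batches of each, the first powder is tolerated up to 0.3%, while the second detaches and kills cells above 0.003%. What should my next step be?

At your use level of 0.05%, the first powder has a sixfold margin in this assay, while the second starts doing damage at about one seventeenth of that level. A hundredfold gap across three batches each is unlikely to be a bad sack or counting noise. What matters is whether your preparation creates a difference that the gel wouldn't have.

Both powders start as supplied, and bead homogenisation releases their contents into liquid. That could exaggerate the hazard if the product held only intact cells, but spray drying already damages them, and your factory mills them into water. Working at 4 °C could preserve a harmful enzyme, such as a protease, yet the process you describe has no cooking or purification to remove it. Whatever your extraction releases could reasonably reach the mouth too.

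Next the beads settle. Some debris or active material might go down with them, flattering the first powder, but you aren't filtering or spinning anything out, and identical handling is unlikely to produce such a large selective loss. Medium proteins could mask some toxicity, although both powders get that same protection.

On the cells, 0.003% is too little powder to make osmolarity, pH or smothering a persuasive explanation. Pigment can distort colour-based viability assays, but you are counting cells and inspecting the monolayer. Detached cells can be mistaken for dead ones, though stripping an epithelium would hardly favour the second powder either.

Finally, layered mucosa, saliva and the gel base will change the exposure. The second powder might prove tolerable there, so you haven't shown that it injures people. But it offers no advantage in cost or colour, and identifying its harmful component wouldn't change your purchase.

Make the gel with the first powder at 0.05%, using the normal factory process, and send that for reconstructed-mucosa testing. Use one of the batches you screened so the results connect. I'm confident this is the better use of your single test, though less certain of a pass, since that also depends on the base.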